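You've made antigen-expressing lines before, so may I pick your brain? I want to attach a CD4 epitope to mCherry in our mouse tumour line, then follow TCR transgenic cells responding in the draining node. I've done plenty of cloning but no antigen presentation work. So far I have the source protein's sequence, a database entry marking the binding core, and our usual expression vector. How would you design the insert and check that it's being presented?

I'd fuse a 20 to 25 residue stretch, with the core central and native flanks retained, to mCherry's C terminus through a short glycine-serine linker. Check that it covers the peptide published for your TCR, since flanking residues often affect recognition, and that your mice carry the restricting class II allele.

Cytosolic expression is a sensible start because priming in the node mostly depends on host dendritic cells acquiring tumour material. If you also want direct tumour recognition, invariant chain targeting helps, but many lines need interferon gamma or CIITA to express class II.

Sequence the construct, then sort polyclonal antigen and mCherry-only lines to matched brightness. Culture 50,000 dye-labelled transgenic CD4 cells with 20,000 dendritic cells and titrated freeze-thaw tumour lysate, reading CD69 overnight and division at day three. Include mCherry-only lysate and 1 µM synthetic peptide. If only peptide works, try irradiated tumour cells and blot for intact fusion protein. A secreted or membrane-bound version is your fallback for poor antigen delivery.

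In vivo, transfer about a million labelled, congenically marked cells once tumours are palpable, and compare draining and non-draining nodes three to four days later, including mCherry-only tumours. Freeze early stocks and check fluorescence in excised tumours, because immune pressure can select for antigen loss.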